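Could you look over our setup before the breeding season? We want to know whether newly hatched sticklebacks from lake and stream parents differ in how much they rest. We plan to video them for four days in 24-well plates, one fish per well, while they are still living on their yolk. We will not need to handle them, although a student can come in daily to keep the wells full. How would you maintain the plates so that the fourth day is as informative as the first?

Most people would leave the wells open for air and have the student replace the lost water. In zebrafish larvae, however, that routine gives less robust behavior that fades earlier than it does in sealed plates, and sealing does them no visible harm. A similar decline in your fish could be scored as rest.

I would try film, bearing in mind that sticklebacks are larger and could run short of oxygen where zebrafish manage well. Split a clutch from each population between two plates. Cover one with optical adhesive film and leave it untouched, and have the student refill the other daily. Load some extra fish, because you will have to exclude sealed wells that trap bubbles. Record the plates side by side for the whole four days, checking the fish as you go.

Then compare survival, fourth-day activity and day/night contrast, and tally the excluded wells. If both populations fare at least as well under film and you can afford those exclusions, seal the season's plates. Otherwise, test another film or keep the student's daily visit.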